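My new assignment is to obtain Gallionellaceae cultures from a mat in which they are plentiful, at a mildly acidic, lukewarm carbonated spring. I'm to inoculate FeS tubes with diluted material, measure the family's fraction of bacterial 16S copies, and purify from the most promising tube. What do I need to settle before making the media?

My biggest decision is the layout. A routine semisolid overlay would leave my targets under a tenth, with plenty of contaminants to remove. Liquid over an FeS-free shelf gives a large majority once the inoculum is dilute enough.

So I'll cast an agarose base, set the FeS on just one side, and add agarose-free medium matching the site's chemistry. I'll incubate 10^-4 through 10^-6 dilutions for two weeks at site temperature, then assay the shelf precipitates. Since the most plentiful lineage might not come through, I'll sequence whatever I purify.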